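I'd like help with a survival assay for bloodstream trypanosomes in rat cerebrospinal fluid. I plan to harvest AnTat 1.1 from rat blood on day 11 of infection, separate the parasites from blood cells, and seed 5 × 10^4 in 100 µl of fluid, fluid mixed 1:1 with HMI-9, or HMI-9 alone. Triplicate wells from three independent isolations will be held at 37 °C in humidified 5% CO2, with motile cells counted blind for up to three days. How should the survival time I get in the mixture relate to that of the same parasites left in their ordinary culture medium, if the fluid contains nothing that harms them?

The first thing I'd consider is what the fluid does simply as a diluent. It roughly halves the serum, cysteine, hypoxanthine and other supplements in HMI-9, which could shorten survival without any toxicity. For that to matter, something would have to become limiting at half strength, and HMI-9 is generously supplied. Glucose would still be roughly 14 mM, about 5% serum is adequate for short incubations, and the copper chelator is diluted along with the cysteine it protects. Cerebrospinal fluid is also isotonic and bicarbonate buffered, so the mixture should keep a suitable pH in 5% CO2. Neat fluid, with little protein and only a few millimolar glucose, is much more likely to starve the cells.

Next is what the harvest leaves you with. Separation, usually on DEAE-cellulose, exposes the parasites to a lean, alkaline buffer, but brief handling with glucose present is well tolerated, and washing removes most plasma. Day 11 AnTat 1.1 may also include many stumpy forms, which cannot divide and last only a few days. You are seeding at 5 × 10^5 per ml, so any slender forms will soon reach densities that trigger arrest. Even the HMI-9 wells may therefore decline within your window. This would spoil the comparison only if the cells died almost at once, which is unlikely, and each isolation brings the same history to all three conditions.

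If the fluid is harmless, I expect survival in the mixture to be about the same as in HMI-9 alone, although peak counts may differ a little. Compare the curves within each isolation, and record survival as beyond three days if motile cells remain. Earlier death in neat fluid alongside normal survival in the mixture would point to inadequate nutrition, although it would not exclude a weak toxic activity lost on twofold dilution.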